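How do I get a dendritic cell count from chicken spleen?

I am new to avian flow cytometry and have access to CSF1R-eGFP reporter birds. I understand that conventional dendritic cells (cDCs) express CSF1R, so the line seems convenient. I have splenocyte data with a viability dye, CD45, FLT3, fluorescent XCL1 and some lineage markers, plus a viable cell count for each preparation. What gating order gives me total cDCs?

Best answer: Leave eGFP until after you have defined the cDCs. It looks like a natural first gate, but the transgene is an imperfect readout of the protein. About a fifth of splenic cDCs are eGFP-negative or low while displaying the same amount of CSF1R as the rest. Selecting only bright green cells is worse still, since even reporter-positive cDCs are dimmer than FLT3-negative macrophages.

1. Draw a generous leukocyte scatter gate and exclude doublets.
2. Exclude cells that took up viability dye, because XCL1 sticks to dead cells even without its receptor, XCR1.
3. Select CD45-positive cells.
4. Show all of these, green or not, on FLT3 versus XCL1. The FLT3-high XCR1-positive cluster is your total. Use a fluorescence-minus-one control for the XCR1 cutoff, and put the FLT3 cutoff at the bottom of the distinct bright cluster. Accepting every FLT3-positive event would add macrophage-like and other cells.
5. If you wish, divide the cluster by eGFP, with a non-transgenic bird defining negative. Both parts count.

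The cDC number is (step 4 events ÷ live singlet events) × viable cells recovered from that preparation.

To check your work, confirm that almost every FLT3-high cell binds XCL1 and that the final gate contains an eGFP-low or negative minority. If everything is green, hunt for a leftover eGFP gate or acquisition threshold. If your panel permits, verify that both parts are MHCII-high and lack MRC1L-B (KUL01), CD3 and Bu-1. MHCII cannot settle identity alone, because FLT3-low macrophage-like cells also express it strongly.

The one-fifth figure has thin support, from young birds of one line, so measure each bird's share instead of applying a multiplier. Other dendritic cell types might sit among the FLT3-dimmer cells, and other tissues or infected birds need the gates validated afresh.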